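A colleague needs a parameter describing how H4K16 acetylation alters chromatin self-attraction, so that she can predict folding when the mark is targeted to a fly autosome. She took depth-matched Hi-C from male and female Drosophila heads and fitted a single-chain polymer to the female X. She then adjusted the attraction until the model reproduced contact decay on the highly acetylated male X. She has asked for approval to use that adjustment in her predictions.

Model the loss of pairing before fitting any acetylation parameter. Fit the female X as two tethered homologs, then separate them, remove the tethers and rerun the dynamics with identical chromatin states. Expect shallower decay from this alone, probably because a lone fibre bends more easily. Depth matching leaves that effect intact, so the current parameter absorbs it and may exaggerate what acetylation does to a paired autosome. Fit only the remaining difference. Because the unpairing prediction rests on one model, check whether inactive male X regions also flatten.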